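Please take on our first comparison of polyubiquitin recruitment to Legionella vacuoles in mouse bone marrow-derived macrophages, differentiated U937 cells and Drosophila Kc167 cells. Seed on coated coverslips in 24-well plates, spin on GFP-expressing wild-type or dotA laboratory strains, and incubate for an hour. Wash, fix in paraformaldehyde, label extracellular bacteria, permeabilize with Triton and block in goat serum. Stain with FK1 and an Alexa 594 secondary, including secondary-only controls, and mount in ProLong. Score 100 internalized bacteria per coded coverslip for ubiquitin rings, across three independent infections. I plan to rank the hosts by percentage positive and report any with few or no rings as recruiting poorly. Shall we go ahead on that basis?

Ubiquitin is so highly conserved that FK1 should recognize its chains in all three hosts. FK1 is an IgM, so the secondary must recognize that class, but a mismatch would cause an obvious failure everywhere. What else will FK1 stain? Every host has cytosolic polyubiquitin, and a ring is counted only if it stands out from that pool. A host with brighter cytosol could therefore score low despite recruiting normally. The secondary-only control omits this signal, and dotA would appear ringless either way.

Laboratories disagree about such masking in U937 cells, and it remains unconfirmed in Kc167, so intact cells are still the sensible start, provided each host is checked. Inspect the cytosol using the same unsaturated settings, and score wherever wild type is clearly distinguishable from dotA. If bright cytosol hides that distinction, stain vacuoles isolated from postnuclear supernatants of all three hosts before ranking them. Until then, few rings against a bright background should not be reported as poor recruitment.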